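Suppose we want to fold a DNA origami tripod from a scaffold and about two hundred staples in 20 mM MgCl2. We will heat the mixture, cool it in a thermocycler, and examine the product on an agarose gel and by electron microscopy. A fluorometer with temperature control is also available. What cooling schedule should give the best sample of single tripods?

Gel lanes reflect both folding and clumping. Folding happens mainly within a few degrees, so days spent elsewhere add little monomer. In the few designs with evidence, a 2.5-day ramp does add many aggregates, though which stretch makes them is unsettled. It follows that you should keep only the productive temperatures. Assembly increases light scattering, so cool from 67 °C at 30 minutes per degree and note where 350 nm scattering jumps. Then denature fresh mixture, step through that interval at the same pace, chill quickly to 4 °C, and verify by gel and microscopy.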